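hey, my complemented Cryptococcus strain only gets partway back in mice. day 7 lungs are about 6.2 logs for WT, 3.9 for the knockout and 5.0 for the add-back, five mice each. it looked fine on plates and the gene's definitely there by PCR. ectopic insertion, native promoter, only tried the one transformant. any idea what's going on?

My bet is that the ectopic copy isn't expressed properly, because of its insertion site, copy number or a short promoter. Plates can miss a shortfall that matters in lungs. Otherwise, the insertion may have hit something, or the knockout carries a second mutation.

Before using more mice, compare WT, this add-back and two or three fresh transformants by RT-qPCR in DMEM at 37C with 5% CO2. Sequence the insert and check copy number too. If expression is off, put a single copy at the native locus or Safe Haven. If it's normal, test an independent knockout or sequence the genomes. Meanwhile, compare WT, knockout and add-backs by spots and growth curves at 30, 37, 38 and 39C. Healthy mice approach 38C nightly, so plates at 37C or below could hide leftover heat sensitivity.

Also check inoculum back-plates and individual counts, since five mice leave that 1.2 log gap fairly uncertain. A reproducible partial rescue still supports a role for your gene.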